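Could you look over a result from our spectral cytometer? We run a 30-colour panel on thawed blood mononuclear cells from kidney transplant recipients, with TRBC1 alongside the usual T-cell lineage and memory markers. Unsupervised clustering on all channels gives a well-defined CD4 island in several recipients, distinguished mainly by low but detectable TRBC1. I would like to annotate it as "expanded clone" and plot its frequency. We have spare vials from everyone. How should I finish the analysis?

Label the island "TRBC1-dim, clonality indeterminate" for now. Staining for this isoform alone commonly creates dim subsets in benign samples, and spectral detection gives you no reason to assume otherwise. Your algorithm also used TRBC1 to build the island, so its uniform intensity is circular evidence.

First, exclude γδ cells and recluster without TRBC1 to see whether other markers define a distinct population.

Next, thaw the spare vials and add TRBC2 to the same tube, keeping both isoforms out of the clustering. Collect 200 or more events per candidate population and plot the isoforms against each other. The remaining T-cells should form two clean groups.

Then calculate TRBC2-positive events divided by TRBC1-positive events. Call restriction only below 0.18 or above 5.7, after checking those cutoffs with thawed control cells on your instrument. Where surface CD3 or TRBC stays faint, repeat the stain cytoplasmically.

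Plot clone frequencies only for confirmed populations. If restaining is impractical, sort the candidates for TCR gene rearrangement testing, since the island could still contain a real clone.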